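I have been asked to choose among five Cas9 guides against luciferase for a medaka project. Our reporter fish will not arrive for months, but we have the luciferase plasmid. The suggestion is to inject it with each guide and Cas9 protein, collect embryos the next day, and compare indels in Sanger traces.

Which plasmid copies will my PCR see? In zebrafish, much injected plasmid appears to stay cytoplasmic and unedited. Observed editing then equals nuclear editing times the nuclear fraction of plasmid, so whole-embryo lysis could hide a good guide. I should isolate nuclei.

I will borrow the zebrafish conditions: 10 pg of plasmid into the cell, then a separate injection of ribonucleoprotein at twice our genomic dose. I will homogenize 20 dechorionated, washed embryos in ice-cold isolation buffer and spin at 10,000 × g for 8 minutes. The pellet gets resuspended in 200 µL, underlaid with 200 µL of 1 M sucrose in PBS, and spun at 5,000 × g for 8 minutes. I will repeat that cushion, always at 4°C. Then I can digest the nuclei with proteinase K, heat-inactivate, amplify with backbone primers and run TIDE.

The zebrafish evidence is thin, and medaka is untested. I will first clone a medaka target with a proven guide and check that plasmid editing approaches genomic editing in the same nuclei.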